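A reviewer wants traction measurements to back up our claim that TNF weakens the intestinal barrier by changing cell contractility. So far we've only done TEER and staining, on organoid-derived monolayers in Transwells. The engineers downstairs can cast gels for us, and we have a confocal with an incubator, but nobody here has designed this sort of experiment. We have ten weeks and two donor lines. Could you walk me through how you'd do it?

I'd test whether TNF changes traction, and whether blocking contractility protects TEER.

1. In weeks 1 to 3, establish monolayers on collagen I coated polyacrylamide with 0.2 micron surface beads. Start at 5 kPa, going softer if displacements are small.
2. In week 4, pilot your usual TNF dose and timing. Its receptors are largely basolateral, so confirm a response by p65 staining. If access is poor, add islands, but report them separately. Control traction can drop as sheets close, so TNF's effect could differ, even in direction.
3. In weeks 5 to 8, compare vehicle, TNF, a myosin light chain kinase inhibitor, and both, with parallel Transwells. Dose fully closed sheets, since your claim concerns a barrier. Run three independent experiments per donor, with duplicate gels.
4. Image five fields per gel before and after dosing, recording coverage, then lyse with SDS for the reference.
5. Use the last fortnight to calculate RMS traction in Fiji, treating experiments as replicates and showing donors separately.

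Stain spare gels for phosphorylated myosin light chain as backup evidence.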